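An inhibitor that touches two processes gets both entered under one name. That's the thread in today's reading.

In sea urchin embryos, a little Smad6 blocks BMP signalling. Slightly more also suppresses genes controlled by Nodal, probably through related machinery. Ciliary band tissue, which both signals restrain, then spreads further than BMP loss could explain.

In mice, ivermectin is used to quiet neurons fitted with a special channel. At high doses it cuts sleep even without a working channel, so the neurons can be assigned a role that belongs to the drug.

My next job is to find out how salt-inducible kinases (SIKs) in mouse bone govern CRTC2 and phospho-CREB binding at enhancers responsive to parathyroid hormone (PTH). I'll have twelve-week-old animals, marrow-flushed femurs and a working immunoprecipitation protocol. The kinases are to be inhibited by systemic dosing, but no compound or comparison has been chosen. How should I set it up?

I too would be naming a cause from a drug's total effect. My counterpart to Nodal, or to ivermectin's own action, is circulating PTH. YKL-05-099 can raise it, probably explaining why kidney enhancers gain about as much phospho-CREB as after hormone injection. Bone sees the same blood, so I suspect I could overstate what its SIKs do. Careful titration helps in both parallels, but I know of no dose that separates these effects.

I need to see whether my downstream inhibitor raises the upstream hormone, especially as other labs disagree. I'll measure PTH and FGF23 between 30 minutes and 24 hours, including one hour, three hours and harvest. I'll compare YKL-05-099, the unrelated SK-124, their vehicles and PTH, timing each separately in bone. Once CRTC2 confirms that both drugs work there, and one proves to leave PTH unchanged, I'll provisionally credit SIKs with only the effects they share.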